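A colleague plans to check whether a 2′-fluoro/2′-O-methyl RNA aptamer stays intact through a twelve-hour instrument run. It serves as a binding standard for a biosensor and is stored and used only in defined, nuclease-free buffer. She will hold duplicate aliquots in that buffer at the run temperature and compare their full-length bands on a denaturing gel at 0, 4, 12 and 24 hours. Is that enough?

Yes, her design answers her question. A single test medium becomes a problem when an aptamer of this chemistry must survive in serum, where its half-life can differ more than tenfold from one human sample to the next. That calls for several sera and a reference aptamer. Her standard, however, spends its whole life in nuclease-free buffer and never encounters serum nucleases. The proposed incubation reproduces its working conditions and covers twice the length of a run. She should proceed as planned and accept the standard if the full-length band holds.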